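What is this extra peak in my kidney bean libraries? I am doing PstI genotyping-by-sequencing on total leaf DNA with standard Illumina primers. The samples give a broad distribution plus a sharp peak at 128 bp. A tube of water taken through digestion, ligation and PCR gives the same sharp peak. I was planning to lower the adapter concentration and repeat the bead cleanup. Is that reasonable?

Yes, that is the right treatment for what looks like ordinary adapter dimer. Bean PstI libraries can contain a mitochondrial amplicon that mimics a dimer, but it runs near 90 bp and needs plant template. Your product forms in the water tube, which points to the reagents, and 128 bp fits amplified adapter dimer. There is no reason here to change your DNA extraction. Titrate the adapters downward for new ligations, repeat the bead cleanup on existing libraries, and check that the peak is gone before sequencing.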